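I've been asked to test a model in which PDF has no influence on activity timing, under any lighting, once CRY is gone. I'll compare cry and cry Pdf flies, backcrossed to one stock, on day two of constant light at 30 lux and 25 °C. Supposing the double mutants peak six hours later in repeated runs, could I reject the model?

Unrelated stock differences are an unlikely explanation after backcrossing. I am sampling only one environment, though, and a contrast can reverse between environments when just one group responds to them. That applies here: brighter light can turn the cry Pdf delay into an advance while scarcely moving cry flies. To say which way PDF loss generally shifts activity, I'd need several intensities.

But this model predicts no difference anywhere. One reproducible difference contradicts it, and neither an advance nor a match at 1,000 lux could save it.

I'll keep the single intensity, run about 30 flies per genotype each time, and compare circular mean peaks. If the gap holds, I'll reject the model because activity peaked later without PDF at 30 lux.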